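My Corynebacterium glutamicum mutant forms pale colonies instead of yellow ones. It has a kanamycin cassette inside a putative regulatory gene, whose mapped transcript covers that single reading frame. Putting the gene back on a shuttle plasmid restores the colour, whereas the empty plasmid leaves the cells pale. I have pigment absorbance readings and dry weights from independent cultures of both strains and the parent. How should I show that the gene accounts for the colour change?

Compare pigment absorbance per unit dry weight between the complemented and empty-plasmid strains, correcting for extract volume. Report the difference with its confidence interval, and show the parent as the benchmark for full recovery.

Such rescue can mislead when an insertion silences later genes in an operon, because recombination with the plasmid may restore their expression too. Your gene is transcribed alone, so there are no such genes, and extra tests for their reactivation are unnecessary. Go ahead and attribute the pale colour to loss of this gene.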